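Enough weak binding sites on a surface can rival one strong, specific site. Cartridges of DNA-coated beads built to capture lead illustrate this. In dilute salt they retain other metals as well, regardless of sequence. Magnesium chloride suppresses the unwanted capture, probably by occupying the sites responsible.

Absorbents used to sample salmon mucus show the effect from the liquid's side. Gauze lowers antibody readings, while wipes lower those of another immune protein, probably through binding. With either cartridges or absorbents, what the solid keeps must be measured for each substance.

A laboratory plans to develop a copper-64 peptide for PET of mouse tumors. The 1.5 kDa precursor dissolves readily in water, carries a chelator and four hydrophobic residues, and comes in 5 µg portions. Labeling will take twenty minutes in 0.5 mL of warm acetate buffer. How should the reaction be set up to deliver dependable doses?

Micrograms of solute will encounter a comparatively vast wall, whose accumulated contacts may deplete the solution. The vessel is the counterpart of the gauze, and the peptide that of the antibody. Doses could thus fall short while the sampled liquid looks perfectly labeled.

Ordinary glass can retain upwards of 80% of a hydrophilic technetium peptide at this scale. Whether the copper tracer behaves likewise needs testing. Label 5, 15 and 30 µg in silanized vials, include an untreated vial, and assay each liquid and emptied container. Recovery is decay-corrected withdrawn activity divided by starting activity.

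Unlabeled peptide should protect the tracer somewhat as magnesium protects the cartridge, but it also enters the animal. That need not be harmful, as tumor uptake can be best with a moderate amount. Find the useful molar activity range by biodistribution, select a mass that recovers reliably within it, and confirm at full scale.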